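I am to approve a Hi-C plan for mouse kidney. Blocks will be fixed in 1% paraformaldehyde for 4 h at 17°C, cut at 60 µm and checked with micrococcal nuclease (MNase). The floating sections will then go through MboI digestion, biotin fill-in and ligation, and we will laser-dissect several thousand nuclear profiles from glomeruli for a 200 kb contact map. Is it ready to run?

Scarce material is the usual fear with microdissection, but several thousand profiles should be ample at that resolution.

I am less comfortable asking a reagent to work throughout a solid slice when only a different reagent will be tested there. Whatever lies beyond an agent's reach appears resistant to it. A greasy transporter inhibitor, for instance, can seem feeble in one lipid mixture and potent in another, possibly because it enters the first membrane poorly.

Here MboI must cross fixed tissue to reach buried nuclei. Uncut chromatin offers no ends to ligate, so we could dissect plenty of glomeruli and recover few contacts. In liver, MboI digests poorly above about 10 µm even where MNase works, perhaps because MboI is larger. For kidney that is only a suspicion, but it is enough to hold the run.

I will ask for sections at 10, 20 and 60 µm, digested overnight with MboI itself and compared on a gel. A usable thickness should give a shortened smear that returns to a sharp, high band after ligation. Meanwhile I will plan on 8–10 µm. With this fixation, liver that thin survives an hour in 1.2% SDS at 65°C, and I will check that kidney does too.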